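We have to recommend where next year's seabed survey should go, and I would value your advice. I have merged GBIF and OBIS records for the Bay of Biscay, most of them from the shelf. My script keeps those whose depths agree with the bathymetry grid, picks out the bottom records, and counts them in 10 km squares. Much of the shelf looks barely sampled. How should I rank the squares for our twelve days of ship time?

First check whether your script made those gaps. Rejecting records deeper than their pixel can remove roughly half of those with depths, chiefly on the shelf, leaving survivors that are only about 5% benthic. Restore them with flags. Separately exclude and report records deeper than 500 m on that contour's shallow side, probably under 1%. Then rank squares with and without the flagged records, favouring those that stay sparse both ways. This loss is not seen consistently, so map yours and look for known bottom dwellers among the rejects.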